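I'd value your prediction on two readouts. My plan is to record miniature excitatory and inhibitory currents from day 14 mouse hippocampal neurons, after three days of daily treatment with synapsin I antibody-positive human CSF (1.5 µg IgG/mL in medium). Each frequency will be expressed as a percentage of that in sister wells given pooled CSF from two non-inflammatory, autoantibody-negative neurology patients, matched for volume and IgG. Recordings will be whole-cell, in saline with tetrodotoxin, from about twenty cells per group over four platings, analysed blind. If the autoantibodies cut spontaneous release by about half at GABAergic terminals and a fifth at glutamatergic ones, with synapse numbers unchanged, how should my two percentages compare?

Let's start with what else we add along with the autoantibody. CSF brings salts, albumin, transmitters and ordinary IgG. If it contains roughly 30 µg IgG/mL, we are adding about 5% by volume, which could shift activity somewhat over three days. But the sister wells get the same volume and IgG, so shared effects largely cancel. To distort our comparison, the control pool would need its own effect of tens of percent, which is unlikely for diluted, non-inflammatory, autoantibody-negative fluid. Recording in saline also removes acutely acting CSF components.

Next we have tetrodotoxin, which blocks spikes but leaves miniature release intact. Frequency then reflects synapse number, release rate per synapse and the fraction of events we detect. Synapse number is fixed here, and fewer release events need not mean smaller ones, so detection should hold steady, provided we separate the two currents by receptor blockers or holding potential.

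We should therefore expect inhibitory frequency at about 50% of control and excitatory frequency at about 80%, putting the inhibitory percentage roughly 30 points lower. Different baseline rates drop out because each is normalised to its own control. With twenty cells per group, the smaller excitatory drop may be hard to resolve.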